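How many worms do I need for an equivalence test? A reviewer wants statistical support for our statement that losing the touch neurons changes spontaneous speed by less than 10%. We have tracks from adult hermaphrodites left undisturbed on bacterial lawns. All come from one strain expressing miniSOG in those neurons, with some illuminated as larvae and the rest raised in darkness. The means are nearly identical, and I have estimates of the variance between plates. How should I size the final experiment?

Every worm in your dataset carries miniSOG, which can slow crawling without illumination when expressed in touch neurons. A larger experiment might just establish that two impaired groups are equivalent. Labs have had mixed experiences with this, so test your strain before calculating power.

Keep your recording conditions and run a pilot with carriers and background-matched noncarriers, each lit and unlit. Include a mec-4 loss-of-function mutant as a slow reference. First estimate unlit carriers minus unlit noncarriers, with a confidence interval accounting for plate and day.

If carriers start out slow, no sample size will support your statement. Move to an independent or lower-expression line, since expression, insertion, or background could be responsible.

If the baseline is normal and the mutant is slow, size the experiment for this contrast: (lit carriers − unlit carriers) − (lit noncarriers − unlit noncarriers). Simulate from your pilot variances, adding plates and days until the 90% interval falls within your margin in at least 80% of simulations.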